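Detergent lysis is meant to make hantavirus samples safe to take out of containment. The harsh detergent SDS strongly inactivates free virus, yet without heat it can leave infected cells infectious. Possibly the viscous lysate shelters the virus, or there is too little detergent per cell.

Now consider heartworm. Larvae raised in dishes can be paralysed by drug concentrations that larvae from an animal easily withstand, probably because culture leaves them stunted. In both cases, something removed from its usual surroundings looks easier to harm than it really is.

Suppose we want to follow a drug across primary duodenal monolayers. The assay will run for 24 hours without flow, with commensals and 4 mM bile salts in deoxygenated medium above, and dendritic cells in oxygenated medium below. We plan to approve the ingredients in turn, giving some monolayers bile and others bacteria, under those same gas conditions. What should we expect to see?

Each approval test puts the cells in surroundings that lack part of the final assay. Those wells correspond to the free virus and the dish-reared larvae, so we should suspect that they will exaggerate frailty. Indeed, expect both sets to leak, tempting us to abandon a usable transport model.

What no analogy could tell you is that these two harmful ingredients can offset each other. Under apical hypoxia, bile and commensals together can preserve a barrier that either would destroy. The mechanism is unknown and the evidence narrow, so confirm it with your donor and strains. Assemble the whole culture and titrate bile there, at 0, 2, 4 and 8 mM. Take the dose closest to 4 mM at which viability and Lucifer Yellow leakage match hypoxic wells without bile or bacteria. The single-ingredient wells do not have to pass.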